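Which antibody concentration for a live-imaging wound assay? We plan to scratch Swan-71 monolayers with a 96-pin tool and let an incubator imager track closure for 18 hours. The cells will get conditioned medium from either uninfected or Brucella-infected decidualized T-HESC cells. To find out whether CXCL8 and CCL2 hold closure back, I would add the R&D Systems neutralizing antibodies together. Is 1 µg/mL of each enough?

Best answer: It is too much. In this scratch system, 0.5 µg/mL of each antibody restores closure, whereas 1 µg/mL of each gives no rescue and slows the controls too. Probably the cells need a little chemokine to move, although a surplus holds them back. An imager will record the same misleading negative that hand photography would.

Preincubate both media with the pair at 0.5 µg/mL each for an hour, and leave the antibodies in. Include antibody-free wells and matched isotypes for both media. Score recovery against the antibody-free control curve.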